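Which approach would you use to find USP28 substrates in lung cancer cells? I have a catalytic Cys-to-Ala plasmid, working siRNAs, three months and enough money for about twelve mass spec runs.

I'd use the siRNAs and look for proteins that fall, since USP28 mainly stabilises its targets. Cys-to-Ala pulldowns can miss substrates, probably because free ubiquitin plugs some such mutants.

1. Spend three weeks optimising knockdown, using c-Myc (or ΔNp63 in squamous lines) as a positive control.
2. Run whole proteomes by data-independent acquisition on control and two separate siRNAs, with four replicates each at 48 hours.
3. Shortlist proteins that fall with both siRNAs but have unchanged mRNA by qPCR, since Myc loss causes many indirect changes.
4. Validate about five by cycloheximide chase, co-IP and denaturing ubiquitin pulldown, then compare rescue by siRNA-resistant wild type and your mutant. Include wild-type USP28 in the co-IP, and keep candidates that bind it even if they don't bind the mutant.

If nondegradative targets matter most, spend six runs on diGly profiling and six on matched proteomes.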